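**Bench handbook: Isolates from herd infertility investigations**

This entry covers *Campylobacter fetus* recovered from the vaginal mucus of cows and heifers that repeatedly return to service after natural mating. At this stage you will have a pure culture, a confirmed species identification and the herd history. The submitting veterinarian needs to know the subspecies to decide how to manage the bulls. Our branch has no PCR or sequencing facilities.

1. Pour agar with 0, 10, 11, 12, 13 and 15 g glycine per final liter, blood included (0–1.5%). The customary 1% plate is insufficient because subsp. *venerealis* can tolerate 1.1%.
2. Inoculate pairs of plates at McFarland 1 and incubate microaerobically for about three days at 36–37°C. Uniform conditions keep readings comparable.
3. Include genotyped *fetus*, classical *venerealis* and intermedius controls, since neither the series nor the cutoff is well validated. Accept the run if all grow without glycine and only *fetus* grows above 1.1%.
4. Note the highest concentration with clear growth. **Never assign subsp. *fetus* unless it exceeds 1.1%**, or you may overlook a notifiable infection.
5. Test selenite reduction and H2S production in cysteine medium to complete the identification. Subsp. *fetus* is positive for both. Among isolates that fail to exceed 1.1%, two positives suggest biovar intermedius and two negatives suggest classical *venerealis*. Repeat or refer anything doubtful.
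6. Report the concentrations used. Because these identifications are presumptive, forward all suspected *venerealis* and certification cases for genetic confirmation.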